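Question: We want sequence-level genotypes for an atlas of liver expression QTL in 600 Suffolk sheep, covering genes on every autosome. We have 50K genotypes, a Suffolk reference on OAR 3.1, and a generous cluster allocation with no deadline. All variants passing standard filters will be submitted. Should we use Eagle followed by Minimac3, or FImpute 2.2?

Best answer: Computing cost usually dominates this choice, but your allocation takes care of that. What matters is that you need answers everywhere from evidence that is unevenly spread. Any method struggles where clues are few and possibilities numerous, so ask how each behaves on reaching such a place.

For you, those places are blocks with dense sequence variation and sparse array coverage, probably arising from duplications, assembly faults or extreme polymorphism. FImpute can abort a whole chromosome over one of them. On limited evidence, 70–74 Mb of chromosome 10 does this, which would strip your atlas of local QTL for every gene on that chromosome. Eagle with Minimac3 gets through the sheep autosomes, though it still imputes that block very badly.

I would take Minimac3. First flag suspect blocks by comparing variant and marker counts per megabase with chromosome medians. Afterwards keep variants with R² above 0.4, calibrating that threshold by cross-validation, and expect to lose many variants, especially rare ones, which may include causal mutations. If you do use FImpute, remove the chromosome 10 block from reference, targets and map, and renumber. Either way, label genes in excluded intervals as untested, and those in poorly imputed windows as uncertain.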